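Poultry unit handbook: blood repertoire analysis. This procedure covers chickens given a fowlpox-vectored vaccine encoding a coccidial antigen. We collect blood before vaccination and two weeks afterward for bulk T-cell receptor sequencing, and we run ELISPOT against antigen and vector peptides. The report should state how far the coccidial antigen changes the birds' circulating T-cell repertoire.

1. Sequence empty-vector birds too, matching production, dose, route and schedule. Vector alone may reduce diversity as much as vaccine, even when ELISPOT favors the antigen. Evidence is limited and from mice, so measure it here.

2. Equalize depth and calculate D = exp(−Σ p ln p) from clonotype frequencies p. Compare each bird's log10(D_after/D_before) between groups, because only the excess over controls supports an antigen effect.

3. Compare V/J usage and the share occupied by clones above 1%, because these may distinguish groups with similar diversity losses.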